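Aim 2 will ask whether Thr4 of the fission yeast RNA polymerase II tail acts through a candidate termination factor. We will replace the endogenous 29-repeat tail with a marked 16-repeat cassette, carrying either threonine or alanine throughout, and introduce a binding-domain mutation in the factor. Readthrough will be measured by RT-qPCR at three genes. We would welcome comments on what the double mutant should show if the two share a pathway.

Reviewer's comment: The design alters the size of a repeated platform while testing a site on it. Spare capacity in such a platform can conceal a combined defect. Removing that capacity may leave the control and single mutants undisturbed, yet make the double dramatically worse.

You would ordinarily expect readthrough to resemble that of the stronger single mutant. With thirteen repeats gone, it might be much higher even within one pathway, leading you to discard the right factor. This happens with the Spt5 array and its partner Prf1 in reporter silencing. Evidence from one pair cannot predict your outcome, but it does make the proposed test inconclusive.

The cassette should be listed as an additional mutation. Normal termination in its threonine control would not excuse it, nor would matching alanine singles at the two lengths. Please budget for synthesis of all 29 repeats with the substitution, placed at the endogenous locus, and test the eight combinations of length, Thr4 and factor. Synergy only at 16 would indicate buffering by length. Synergy at both would make separate contributions more plausible, although partial-function alleles in one pathway can also synergise. Withhold the assignment until the 29-repeat double has been measured.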